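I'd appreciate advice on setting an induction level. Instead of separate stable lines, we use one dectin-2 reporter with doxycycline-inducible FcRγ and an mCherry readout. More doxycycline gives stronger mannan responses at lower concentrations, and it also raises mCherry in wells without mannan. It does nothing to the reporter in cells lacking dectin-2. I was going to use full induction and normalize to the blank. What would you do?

I would first find out what the blank is responding to. Raising FcRγ probably lets dectin-2 detect glycans already in the culture. This is an extrapolation from limited evidence, but you can test it directly.

At zero, intermediate and full induction, keep cultures for roughly 48 hours with mannose or galactose at 25 mM, alongside cultures given neither. Accumulated mCherry needs time to disappear. Finish with a 16-hour mock exposure and run the cytometer. Suppression confined to mannose favors glycan recognition, as long as an unrelated stimulus still works. Any remainder could be old protein, incomplete competition or spontaneous activity.

Then choose induction by information transmitted. Dividing by the blank cannot separate overlapping populations, and your brightest setting with the lowest EC50 might resolve doses worst. For each setting, acquire around 100,000 cells over ten doses from zero to saturation. From binned fluorescence, calculate H(dose) + H(mCherry) − H(dose, mCherry), using H = −Σp log₂p. Optimize the dose probabilities, repeat on subsamples of size N, and fit against 1/N. Use the setting with the largest intercept.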